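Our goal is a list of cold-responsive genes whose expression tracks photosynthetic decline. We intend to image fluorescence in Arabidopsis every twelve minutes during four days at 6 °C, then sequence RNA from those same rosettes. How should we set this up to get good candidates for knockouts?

Settle the imaging schedule before paying for sequencing. Saturating pulses less than an hour apart reportedly inhibit chilled Arabidopsis substantially. The finding is preliminary and effects on transcripts are unknown, but your candidates could partly reflect measurement stress.

Pilot hourly imaging beside matched rosettes sharing the same run, cold and light, with daytime pulses and dark periods withheld. Compare growth, predawn Fv/Fm and final ΦPSII. Should imaging carry a penalty, try wider spacing and recheck. Twelve-minute sampling needs its own test. Sequence only plants from a schedule that passes.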